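A requirement modelled on typical successes throws away the atypical ones.

Cells engineered to make the self-repressing clock protein CRY1 can hold less of it overall than their parents, possibly because feedback lowers native production and its protective partners. Screening for extra protein then discards clones in which the introduced gene works.

Likewise, antibodies against the motif phosphorylated by the kinase Akt also bind partial matches. Listing only perfect matches misses real sites, so a blot band can survive mutation of the sole listed site. Each rule mistakes a common trait for a necessary one.

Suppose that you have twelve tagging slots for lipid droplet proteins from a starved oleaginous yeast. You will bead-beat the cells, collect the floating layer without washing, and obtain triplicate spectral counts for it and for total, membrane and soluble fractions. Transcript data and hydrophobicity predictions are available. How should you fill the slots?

Demanding enrichment would resemble demanding extra CRY1 or a perfect motif. Limited algal evidence shows that a true coat protein in a usable crude preparation can be abundant yet unenriched over any control. Suspect the same loss in yeast, and test for it.

1. Accept the preparation if droplets stain intact and the known coat protein is abundant. Base no cutoff or rejection on its ratio.
2. Divide counts by protein length, then by the sample's sum of those quotients.
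3. Admit the top 10% outright, excluding obvious contaminants.
4. Rank by abundance, regardless of induction or predicted anchors.
5. Check fusions against a neutral lipid stain, including several unenriched candidates.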